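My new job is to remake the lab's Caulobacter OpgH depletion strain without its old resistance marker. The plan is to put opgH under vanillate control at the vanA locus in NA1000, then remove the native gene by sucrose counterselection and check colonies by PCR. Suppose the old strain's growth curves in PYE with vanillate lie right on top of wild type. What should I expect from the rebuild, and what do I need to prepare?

Those curves tempt me to use the PYE plates in the cold room, but they only describe a strain that already exists. OpgH depletion strains can fail to come out of a construction in PYE and still be obtainable in M2G minimal medium. With counterselection, failure might look like plenty of colonies, none carrying the deletion.

I can't put a number on my chances, since the evidence is one brief, unquantified observation in this background. Perhaps PYE's low osmolarity matters, or perhaps growing slowly helps. As nobody knows, I won't count on salting the PYE.

First I need M2G plates. For roughly 500 mL, I'll autoclave 465 mL water with 7.5 g agar and cool it. Then I'll add 25 mL 20× M2 salts, 500 µL 500 mM MgSO4, 500 µL 10 mM FeSO4/10 mM EDTA and glucose to 0.3%. Each batch also gets 0.5 mM vanillate and the antibiotic or sucrose for its step.

Next I'll confirm the inducible copy, integrate the deletion plasmid, grow out the integrants and counterselect, all in M2G at 30°C. Vanillate has to be in the liquid outgrowth too, because a cell that loses the native gene depends on it in either medium. I should expect slower colonies and avoid discarding plates early. Then I'll genotype about 24 and check that the positives need vanillate.

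If I find none, I'll split the construction and a neutral deletion across M2G and PYE with the same inducer and selection, again testing about 24 colonies per medium. Losing the control as well would send me to my technique. Getting only the control would send me to complementation and construct toxicity.

Once verified, the strain should grow normally in liquid PYE with vanillate, though later additions will go back through M2G. I'll pour the M2G plates first.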